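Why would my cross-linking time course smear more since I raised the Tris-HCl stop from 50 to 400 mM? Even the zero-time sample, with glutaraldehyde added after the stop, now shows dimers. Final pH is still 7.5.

Most likely the Tris isn't fully stopping the reaction, since dimers at time zero suggest that something reactive survives it. Amines can promote glutaraldehyde oligomerization and form adducts that still cross-link, so more Tris isn't necessarily better. At this pH, 400 mM Tris-HCl also brings about 320 mM chloride, and salt may slow the quench itself, though that's uncertain for Tris. The extra salt could also be smearing the gel or encouraging your protein to associate.

Run these side by side with both 50 and 400 mM Tris:

- Leave out the glutaraldehyde. Dimers or smearing here point to salt or sample preparation, so desalt before loading and use fresh reducing agent.
- Repeat the zero-time sample, desalting half immediately and letting half stand as usual. A cleaner desalted half implicates continued reaction or salt in the lane, and the first control separates those.
- Premix glutaraldehyde and Tris for 15 minutes before adding protein. Dimers here mean that the mixture stays reactive, whereas a clean lane means that the quench is just too slow.

Include 50 mM Tris plus 280 mM NaCl in each test. If it behaves like 400 mM Tris, salt is contributing.

For the next time course, I'd return to 50 mM, pass each sample straight through a spin desalting column and run the gel promptly. Avoid boiling with residual cross-linker present.

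If you need a sharper stop, use fresh sodium borohydride at about 20 to 50 mM for 15 minutes, which reduces both aldehydes and imines. It releases hydrogen, so leave the tubes open in the hood.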